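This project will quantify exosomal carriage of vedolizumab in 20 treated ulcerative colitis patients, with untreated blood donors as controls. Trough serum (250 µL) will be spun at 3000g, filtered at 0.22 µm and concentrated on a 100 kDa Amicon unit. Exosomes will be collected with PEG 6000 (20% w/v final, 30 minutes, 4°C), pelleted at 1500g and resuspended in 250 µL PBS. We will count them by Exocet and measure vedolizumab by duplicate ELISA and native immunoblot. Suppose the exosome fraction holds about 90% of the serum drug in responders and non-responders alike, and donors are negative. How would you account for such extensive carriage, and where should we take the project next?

Let's ask what PEG actually selects for. It pulls large, poorly soluble things out of solution, and it enriches vesicles reasonably well from dilute material such as culture medium, provided the soluble proteins stay behind. Serum contains roughly 10 mg/mL of IgG, and PEG 6000 at 20% is a standard way to precipitate it. Vedolizumab is an IgG1 of about 150 kDa, so the free drug passes the 0.22 µm filter, is retained by the 100 kDa membrane and then precipitates with the other antibodies. We would expect nearly complete recovery even if there were no exosomes at all.

Would our checks notice? Donors are negative because they never received the drug. Exocet measures esterase activity and says nothing about what the antibody is attached to. The ELISA detects drug in either state, and slow migration on a native blot could reflect aggregation after precipitation.

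Could real binding to vesicle α4β7 still explain most of it? A trough of roughly 10 µg/mL is about 40 trillion antibodies per millilitre. At a rough ten billion vesicles per millilitre, we would need thousands on every vesicle, although only a subset will carry the integrin, probably in few copies. Some carriage is plausible, but 90% is not.

So we would attribute the result to precipitation of free vedolizumab, which also explains why responders and non-responders look alike. Next, we should spike drug into vesicle-depleted donor serum and run the identical protocol, measuring total IgG too. We expect most of both in the pellet. Then we should separate unprecipitated patient serum by size-exclusion chromatography, with the spiked control alongside, and confirm any drug in the vesicle fractions by CD9, CD63 or CD81 immunocapture. Only carriage above that control, probably a small fraction of the total, would be worth comparing with clinical response.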